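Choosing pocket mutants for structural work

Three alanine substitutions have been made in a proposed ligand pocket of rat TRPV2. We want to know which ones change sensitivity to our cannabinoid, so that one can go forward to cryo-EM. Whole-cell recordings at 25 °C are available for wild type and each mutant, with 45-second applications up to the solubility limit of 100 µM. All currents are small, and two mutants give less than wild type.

Do not rank the mutants from these amplitudes. With a weak agonist, a mutant that merely responds more slowly can look less sensitive. Heat priming enlarges the currents, but at 25 °C they may remain far from steady state after minutes. The comparison needs both priming and warm recording.

1. Prepare calcium-free solutions with 5 mM EGTA outside and 10 mM inside. Use a fresh coverslip for each cell, because heating reaches the neighbors.
2. Check each construct's heat threshold and standing current at 42 °C. Mutations can change either, which would complicate the comparison.
3. Break in at 25 °C and hold at −70 mV without agonist. Ramp once to about 60 °C at 5 °C/s to sensitize the channels. Wild type should activate steeply near 55 °C. Do not assume that 2-APB can replace this step.
4. **Keep the perfusate at 42 °C from here onward.** This subthreshold warmth lets responses finish within the recording.
5. Hold at 0 mV and run ramps from −100 to +100 mV at 0.4 V/s every second. Obtain a stable baseline, so that standing current is not credited to the ligand.
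6. Give 10, 30, 60 and 100 µM, waiting for a plateau each time. Add concentrations where the response changes most, since four points barely constrain three parameters.
7. Subtract the warm baseline and fit I = Imax/[1 + (EC50/c)^h], where c is concentration and h is the Hill coefficient. Treat −100 and +100 mV separately.
8. Take vehicle and untransfected controls through the same temperatures to reveal drift and leak.
9. Divide each mutant's EC50 by the wild-type value and shortlist reproducible shifts. Give no ratio for a curve still rising steeply at 100 µM.

These are apparent potencies for primed channels at 42 °C, and shifts may reflect gating as well as binding. The procedure has had little testing, so inspect every construct's time course.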